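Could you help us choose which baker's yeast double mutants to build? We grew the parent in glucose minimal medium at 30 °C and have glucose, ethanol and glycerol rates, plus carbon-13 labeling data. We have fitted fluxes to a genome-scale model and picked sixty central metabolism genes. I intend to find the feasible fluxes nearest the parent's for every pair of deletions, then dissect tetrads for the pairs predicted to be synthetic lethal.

A quick nearest-flux screen could call pairs lethal merely because of how the equations were typed. Scaling up a reaction's coefficients shrinks its flux and its penalty, under either absolute or squared distance. The discrepancies accumulate with multiple deletions.

I would use Minimization of Metabolites Balance, which cancels that scaling.

1. Make all fluxes nonnegative by splitting reversible reactions in your matrix S and fitted reference w.
2. Calculate production, tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, for every internal metabolite, including cofactors.
3. For each single and double mutant, close the affected reactions and minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0 and your bounds.
4. Find the biomass range at that optimum, forbidding simultaneous opposing fluxes if they appear. Shortlist dead doubles whose singles both grow.
5. Confirm that growth is unchanged after rescaling some reactions, with bounds and references converted. Then try other references that fit your labeling.

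Run growth-maximizing flux balance analysis alongside it. Support for biological accuracy is limited, and both will miss most interactions, so let your tetrads decide.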